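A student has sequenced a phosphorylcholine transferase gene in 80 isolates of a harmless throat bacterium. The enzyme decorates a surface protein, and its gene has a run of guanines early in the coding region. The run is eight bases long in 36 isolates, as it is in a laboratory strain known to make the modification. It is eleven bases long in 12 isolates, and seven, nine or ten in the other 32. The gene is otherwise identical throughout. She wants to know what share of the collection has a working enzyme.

**1. Which isolates can she classify from sequence?**

Subtract the proven length, eight, from each observed length. The 36 isolates with no difference are predicted ON. The 32 with differences not divisible by three have early frameshifts and are predicted OFF.

**2. Eleven bases preserves the frame, so can she report 60% active?**

No. Those three bases add an amino acid, and even one extra glycine can abolish detectable activity. The evidence comes from a single enzyme, so she cannot assume inactivity either. She should record frame and function separately and label these 12 isolates "in frame, function unresolved". Her predicted active share runs from 36/80 to 48/80, or 45% to 60%.

**3. How can she narrow that range?**

She should assay the modification in several independent eleven-base isolates beside active and frameshifted controls, rechecking run length in those cultures. She must confirm that the surface protein is present and use denatured samples, since nearby sugars can block antibodies on intact cells. Consistent product means ON, and consistently undetectable product means OFF. Disagreement calls for examining other pathway genes.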